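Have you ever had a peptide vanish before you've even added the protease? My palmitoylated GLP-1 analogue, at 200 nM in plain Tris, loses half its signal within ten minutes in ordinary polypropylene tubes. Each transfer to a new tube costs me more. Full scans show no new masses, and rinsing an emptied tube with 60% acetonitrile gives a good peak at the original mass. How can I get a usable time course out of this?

Your peptide is sticking to the tubes, as lipidated peptides often do at this concentration. Recovering it in the acetonitrile rinse all but proves it.

1. Add a blocker to the buffer before the peptide. I'd start with 0.01% fresh Tween 20, checking that your protease tolerates it and that it separates from your peptide on LC. If it interferes, try 0.1% fatty-acid-free, protease-free BSA. Albumin binds the palmitoyl chain and can slow cleavage, so keep it constant across comparisons.
2. Keep the stock in about 50% acetonitrile or DMSO and dilute straight into the reaction, staying at or below 1% solvent. Use low-bind tubes and tips, with no intermediate aqueous dilutions.
3. Set up one tube per time point and quench in that tube with two volumes of acetonitrile containing 1% formic acid and internal standard, ideally a lipidated one. This recovers peptide from the wall.
4. Keep 30 to 40% acetonitrile in the autosampler vial so the loss doesn't recur there.

First run this without enzyme for the full duration, aiming for at least 85 to 90% recovery against a standard prepared directly in quenched buffer. If it falls short, raise the peptide to 1 to 2 µM, provided that remains well below Km.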